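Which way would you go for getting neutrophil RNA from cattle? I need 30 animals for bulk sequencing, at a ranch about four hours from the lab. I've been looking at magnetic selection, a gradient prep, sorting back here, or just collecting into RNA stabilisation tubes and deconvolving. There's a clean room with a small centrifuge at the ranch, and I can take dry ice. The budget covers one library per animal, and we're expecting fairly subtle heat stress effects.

I'd use magnetic selection at the ranch and lyse immediately, since transport and variable cell composition could swamp subtle effects. Bovine neutrophils enter apoptosis within hours, even in chilled EDTA or ACD blood, so start isolation within three hours of bleeding, preferably sooner for RNA.

Start with about 10 mL of EDTA blood and a bovine-validated granulocyte antibody. Bleed and process batches of four to six, balanced across groups, with consistent timing. Freeze in TRIzol on dry ice, then DNase-treat and aim for 30 million reads each. Pilot three animals for yield and purity, and keep slides, because eosinophils can copurify and contribute disproportionate RNA.

- A gradient is the cheaper fallback if your centrifuge suits it and eosinophils are low.
- Stabilisation tubes are better if prompt processing is impossible, but deconvolution will probably miss subtle neutrophil changes.
- Sorting is worthwhile only if purity matters more than at least four hours of transcriptional drift. Check apoptosis with annexin V at your longest delay first.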